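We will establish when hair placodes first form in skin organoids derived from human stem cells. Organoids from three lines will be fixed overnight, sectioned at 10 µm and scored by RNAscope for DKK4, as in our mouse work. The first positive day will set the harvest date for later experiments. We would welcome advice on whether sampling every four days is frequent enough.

Before discussing the interval, I would question dating an event by a marker chosen in another species. A structure can be conserved while some of its genes are not, and a gene that responds to culture may follow the medium more closely than it follows development.

Here the whole calendar rests on DKK4. In uncultured human fetal skin it is essentially undetectable in situ, even though the placodes express other WNT targets. Nobody knows why. Culture induces it weakly, and WNT stimulation much more. That evidence does not cover organoids, so I can only suspect trouble, but you could date placodes late, miss them entirely, or mistake induced expression for their arrival. Closer sampling would fix none of these.

Please define onset by EDAR with FGF20 or SHH, and allow for DKK4 being blank. Run a pilot on one line, staining adjacent sections to see whether DKK4 coincides with those markers. Validate its probe on human fetal skin cultured on filters for about 20 hours at 37°C, in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. This should stain clearly above a vehicle control. Then concentrate your harvests around the first appearance of EDAR-positive placodes.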